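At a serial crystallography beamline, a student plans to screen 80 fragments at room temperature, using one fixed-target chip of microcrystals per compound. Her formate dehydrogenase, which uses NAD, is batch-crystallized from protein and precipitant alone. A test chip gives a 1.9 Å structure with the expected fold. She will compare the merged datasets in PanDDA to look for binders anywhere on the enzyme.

Question 1. Should she first regrow the batch with saturating NAD?

Yes, unless she needs that pocket or controls show a clean background. She can try 5 mM, keeping free NAD above 19 times Kd to exceed 95% occupancy.

Question 2. Why is the good test structure insufficient?

Loops lacking their cofactor can differ between chips even at high resolution. PanDDA flags that variation, burying true binders among false events.

Question 3. How can she confirm the benefit, given the sparse evidence?

She can analyze about 40 solvent-only datasets and check that events do not recur on those loops.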